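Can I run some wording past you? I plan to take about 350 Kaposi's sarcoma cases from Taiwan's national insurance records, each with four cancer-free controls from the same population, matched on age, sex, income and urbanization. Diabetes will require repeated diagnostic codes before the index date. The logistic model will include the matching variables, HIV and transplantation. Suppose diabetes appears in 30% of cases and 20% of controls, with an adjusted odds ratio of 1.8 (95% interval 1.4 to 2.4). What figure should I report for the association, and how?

The obvious figure is the adjusted odds ratio of 1.8 with its interval. Your raw percentages give (30/70)/(20/80), or about 1.7, so adjustment has barely moved it.

Could something you've left out undo it? I'd think of end-stage renal disease, hypertension and chronic liver disease, since all accompany diabetes. But to explain away 1.8, a factor would need to be something like three times as common in people with diabetes and also triple the risk of Kaposi's sarcoma, and far stronger than that if it's uncommon.

Renal failure impairs immunity, but it's rare. As a rough illustration, if it affected 3% of people with diabetes and 0.5% of others, and quadrupled risk, it would inflate your estimate by only about 7%. It's also often a consequence of diabetes, so adjusting for it could remove part of a real effect. Liver disease at, say, 20% versus 10%, with a doubling of risk, would contribute about 9%. Both together would still leave you above 1.5. Hypertension is common enough, but there's no good reason to expect such a strong effect on this tumor once age and sex are accounted for.

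So the straightforward reading holds, and I'd write: "Prior diabetes was present in 30% of cases and 20% of controls and was associated with higher odds of Kaposi's sarcoma (odds ratio 1.8, 95% CI 1.4 to 2.4), adjusted for age, sex, income, urbanization, HIV infection and transplantation."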